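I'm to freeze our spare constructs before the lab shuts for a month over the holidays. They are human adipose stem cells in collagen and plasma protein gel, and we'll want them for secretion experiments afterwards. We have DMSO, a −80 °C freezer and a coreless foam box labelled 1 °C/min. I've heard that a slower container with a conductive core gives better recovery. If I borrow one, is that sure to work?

No, it isn't certain. These constructs do recover better from the slower type, but the difference might lie in cell or gel batches, and then slower cooling would gain me nothing. It is still the first thing to try, and my choice if I run out of time to check.

I can't go by the label, since cooling times can vary threefold under the same rating. I'll load our box, put a probe in a dummy vial of medium and record a few runs. If −10 to −40 °C consistently takes half an hour or a bit longer, our box goes forward to a pilot. If it's much shorter, I'll divide one batch between ours and the borrowed one.

The pieces should be about 1 cm wide, seeded at 1.2 × 10⁵ cells/mL of gel and grown for 72 hours. I'll hold them in medium with 10% DMSO, in the containers, for 20 minutes at about 5 °C, then move them to −80 °C. They must stay there, because −40 °C storage harms growth and secretion. I also need 24- and 96-hour readings from unfrozen pieces of this batch before we close.

On our return I'll thaw test pieces to 37 °C, wash them in phosphate buffer and give each 2 mL of medium. Stopping the next day would be tempting, but poor recoverers look just as alive then. By day four they have around three times the share of dead cells and a quarter of the IL-8. So at both 24 and 96 hours I'll count ten Z-stack fields, using Hoechst 33342 for all nuclei and TO-PRO-3 for dead ones, measure the gels for shrinkage, and run IL-8 and VEGF ELISAs.

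Success means a level dead fraction, more cells and mounting secretion, even if short of the unfrozen values. If neither container gives that, I'll look at storage temperature or cryoprotectant. If both do, ours stays. If the borrowed one does better, I'll use its constructs and order one.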